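On the standard culture medium, anthers from some eggplant lines grow only shapeless lumps of tissue. The lines look unable to make embryos from their pollen, yet they make them on a dilute medium with different hormones. Which ingredient matters is unknown.

Human glial progenitors likewise yield few dopamine neurons under a conversion recipe also used for fibroblasts. With another base medium and no small-molecule cocktail they do far better, possibly because they begin closer to neurons. In both cases, a poor fit to common conditions passes for a lack of ability.

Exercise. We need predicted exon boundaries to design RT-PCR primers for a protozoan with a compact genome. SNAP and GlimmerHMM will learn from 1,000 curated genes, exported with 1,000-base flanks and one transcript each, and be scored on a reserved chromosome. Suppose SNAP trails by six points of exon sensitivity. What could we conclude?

Solution. Two different programs receive one preparation of their input. Whichever is better suited to that preparation gains an advantage unrelated to its best performance. Here the export is the medium, and SNAP is known to fare badly on long flanks. We could conclude only that it trails on this export, and discarding it might cost us the better primer targets.

Flank length can matter as much as gene number and must be tuned for each finder. For unknown reasons, going from 250 to 1,000 bases can cost SNAP ten exon points while GlimmerHMM holds steady or improves slightly. Export the same genes with 250, 500 and 1,000 bases, train both programs on each, and choose their lengths using separate tuning genes. Then compare them once on the reserved chromosome.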